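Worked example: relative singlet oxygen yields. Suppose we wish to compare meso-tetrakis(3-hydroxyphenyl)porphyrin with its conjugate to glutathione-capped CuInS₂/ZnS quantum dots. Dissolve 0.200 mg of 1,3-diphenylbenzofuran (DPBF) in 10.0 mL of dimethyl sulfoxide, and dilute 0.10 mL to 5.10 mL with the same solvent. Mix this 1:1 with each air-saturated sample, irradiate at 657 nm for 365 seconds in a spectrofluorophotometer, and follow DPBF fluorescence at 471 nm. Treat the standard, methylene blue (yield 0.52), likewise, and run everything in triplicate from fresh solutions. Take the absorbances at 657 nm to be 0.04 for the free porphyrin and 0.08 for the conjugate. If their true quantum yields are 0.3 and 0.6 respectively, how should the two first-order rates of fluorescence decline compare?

The obvious expectation is that the conjugate consumes DPBF about four times as fast, because it absorbs roughly twice as much light and converts it to singlet oxygen twice as efficiently. More exactly, the rate constant is proportional to the quantum yield multiplied by the fraction of light absorbed, 1 − 10^(−A). Taking the absorbances as those of the irradiated mixtures, the fractions are 0.088 for the free porphyrin and 0.168 for the conjugate. The ratio is then (0.6 × 0.168)/(0.3 × 0.088), or about 3.8.

The dilutions leave about 0.7 µM DPBF. At this concentration its fluorescence is proportional to the amount remaining, and it intercepts only a small share of the singlet oxygen, so the decline should be first order.

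DPBF is notoriously light-sensitive, however, so could the irradiation bleach it directly? That would add the same background rate to both samples and pull the ratio towards one. For this to happen, DPBF would have to absorb the light. Its absorption band lies near 415 nm and has died away long before 657 nm, so the red beam drives essentially no direct bleaching. The brief excitation needed to read its fluorescence is a small exposure by comparison.

The original expectation holds. The conjugate's first-order rate should be about 3.8 times that of the free porphyrin, which returns the twofold difference in quantum yield once absorbed light is accounted for.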